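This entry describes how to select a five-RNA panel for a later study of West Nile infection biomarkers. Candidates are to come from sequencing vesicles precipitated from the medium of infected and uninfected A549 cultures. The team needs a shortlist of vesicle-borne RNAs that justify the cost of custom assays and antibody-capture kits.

Pellets from infected medium contain viral RNA, and the portion that survives heating can be digested by RNase while the medium is hot. Left in place, it could earn a slot on the panel without being vesicle-borne.

1. Combine clarified medium from each culture, infected or not, with 1 U/mL RNase A and hold it at 56°C for 30 minutes. Do not substitute heat alone, which removes detectable infectivity without fully clearing the RNA.
2. Centrifuge at 3,000 × g for 15 minutes at 4°C and precipitate the supernatant. Retain containment until plaque testing verifies inactivation.
3. Test the pellets by endpoint RT-PCR. Clearance is known for one strain harvested a day after infection at a multiplicity of 1.
4. For a different strain or higher titre, first compare heated and 37°C halves of an RNase-supplemented harvest by spike-normalised RT-qPCR. Require viral RNA to disappear only with heating and two or three host RNAs to stay similar.
5. Regard missing transcripts as undecided, since treatment may have removed genuine cargo.
6. Order assays for the five best host candidates from preparations with no detectable viral RNA.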